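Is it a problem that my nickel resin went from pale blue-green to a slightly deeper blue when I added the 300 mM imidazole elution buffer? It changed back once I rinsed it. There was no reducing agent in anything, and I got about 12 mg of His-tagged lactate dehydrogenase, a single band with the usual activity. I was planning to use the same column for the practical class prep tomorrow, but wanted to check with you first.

No, that is normal, and the column is fine for tomorrow. Imidazole replaces water around the bound nickel, which deepens the blue, and rinsing reverses it. Your 12 mg of pure, active enzyme shows that the resin is working well.

To have it ready for the class:

1. Wash with about five column volumes of elution buffer to clear residual protein, followed by five to ten of water.
2. Cap it and store it wet at 4 °C. Buffer is fine overnight, while 20% ethanol is better for longer storage.
3. Equilibrate tomorrow with five to ten volumes of binding buffer, since leftover imidazole reduces binding.

There is no need to strip or recharge it for another run of the same protein. Save that for when it turns white, indicating nickel loss, turns brown, usually from reducing agents, or starts giving lower yields. The colour change is worth showing the students, as they can watch the elution buffer travel down the column.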